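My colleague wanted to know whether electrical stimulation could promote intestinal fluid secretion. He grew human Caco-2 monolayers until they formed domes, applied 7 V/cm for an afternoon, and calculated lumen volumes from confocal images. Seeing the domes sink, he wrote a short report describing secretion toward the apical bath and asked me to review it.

Repeat the measurement with the surrounding sheet held stationary before calling this secretion. Fields can drive collective migration, and in kidney monolayers that movement makes domes deflate although they inflate once it is stalled. The report could have the direction backward.

That evidence comes from one kidney line and one inhibitor, so he must check how Caco-2 behaves. He should measure flat-sheet velocity at 7 V/cm and, if the cells migrate, titrate LY294002 until they stop. The kidney dose of about 25 µM is only a starting point, and overshooting can reverse migration. He should remove any silicone stencils, allow an hour of pretreatment and perfuse the same concentration, with treated and untreated cultures under both field and sham conditions.

The images must include each dome's neighborhood. Only domes below a motion limit, fixed from shams without reference to volume, should count toward transport.

If these swell from baseline more than treated shams do, transport is inward. If they still sink, and he can rule out leaks, his secretion reading becomes reasonable.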